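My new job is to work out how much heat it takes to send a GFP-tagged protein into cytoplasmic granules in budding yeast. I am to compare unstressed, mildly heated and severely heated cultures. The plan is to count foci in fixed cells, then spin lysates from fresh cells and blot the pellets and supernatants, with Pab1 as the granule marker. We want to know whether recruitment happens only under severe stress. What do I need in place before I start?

A pellet band comes from protein that is still in something heavy after lysis and spinning, whereas my images will show where it sits after fixation. These can disagree. After 30 minutes at 37°C, Tpk3-GFP has foci in fixed cells but no enrichment in unfixed, native pellets, although Pab1 is enriched. Crosslinking before lysis makes Tpk3 enriched too. Its association may fall apart during fractionation, or fixation may create or enlarge clusters. Either way, Pab1 cannot vouch for my protein.

That result is established for Tpk3, so I need to test my own protein both ways.

1. After stress, I will split each culture, including the unstressed control. One half stays native and supplies any activity assays, since crosslinking can inactivate enzymes.
2. I will add formaldehyde to 1% (v/v) to the other half, hold it in ice water for 1 hour, and quench with 0.1 M glycine.
3. I will harvest, wash and lyse each half, clear at 2,000 × g, and pellet at 10,000 × g, with each spin lasting 10 minutes at 4°C.
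4. I will blot both fractions, compare stressed and unstressed pellet-to-supernatant ratios within each preparation, and confirm that Pyk1 stays soluble.

If stress enriches my protein natively, I can keep native fractionation. Otherwise I will report both results. A difference will not tell me its cause, and two negatives will not exclude foci. Nor will pelleting with Pab1 prove a shared granule.

My fixed images and crosslinked pellets both depend on fixation, so I also need living cells. I will image stressed and unstressed cells at their treatment temperatures, then fix and reimage them with identical settings. If foci appear only after fixation, I will suspect an artefact and withhold the claim. If mild heat induces them in live cells, I will report that recruitment does not require severe stress.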